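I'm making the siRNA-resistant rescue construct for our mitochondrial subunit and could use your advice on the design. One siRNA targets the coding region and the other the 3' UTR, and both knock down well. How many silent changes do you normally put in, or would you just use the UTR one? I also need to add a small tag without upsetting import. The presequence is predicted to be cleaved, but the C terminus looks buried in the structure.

I'd express the coding sequence without its native UTRs and also recode the site for the coding siRNA. The UTR siRNA alone is enough to get started, but one construct that rescues both gives much stronger evidence against off-target effects for little extra work.

Aim for five to seven silent changes across the target site. Put two or three opposite guide positions 2 to 8, and one or two near the cleavage site at positions 10 and 11. The seed pairs with the 3' end of the target as you read the mRNA. Avoid rare codons, new splice sites and changes that merely create G:U pairs with the guide.

For the tag, leave the extreme N terminus alone, since a tag there can block import and would be removed with the presequence. Your options, in order, are these:

- Insert a single HA or Strep-tag II about three to five residues after the cleavage site, with a short glycine-serine linker, provided the mature N terminus is exposed. I'd avoid 3xFLAG here because its negative charge can hinder import.
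- Use an exposed, poorly conserved loop if both ends are buried or the cleavage site is uncertain.
- Try a C-terminal tag with a 10 to 15 residue linker only if the structure shows a route to solvent.

Before ordering, compare the predicted cleavage site with N-terminomics data or the first residue resolved in the structure. Some proteins lose another one or eight residues after the initial cut, which could take part of your tag.

Make an untagged resistant version alongside, so you can distinguish a harmful tag from a failed rescue, and use it as your fallback. Express both near endogenous levels, ideally from an inducible stable line. Then confirm that the tagged protein survives both siRNAs, runs at the mature size, enters the complex on a native gel and restores function compared with empty vector.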